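When does finding a protein in a fraction prove that it belongs there? The supernatant of gently permeabilized cells is often called cytosol, yet it retains small transport vesicles. Their cargo is scored as free protein, and the customary reticulum markers give no warning, because they largely stay out of those vesicles.

Likewise, a purified photosynthetic complex carries loosely attached pigment. If mutant and normal preparations carry different amounts, subtracting their spectra suggests that the mutation has changed the built-in pigments. In both cases, accompanying material enters the total under the wrong name.

**Worked case**

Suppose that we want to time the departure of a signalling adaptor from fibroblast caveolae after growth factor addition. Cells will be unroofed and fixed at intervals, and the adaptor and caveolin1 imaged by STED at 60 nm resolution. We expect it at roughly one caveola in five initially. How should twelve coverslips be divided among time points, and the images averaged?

The area scored around each caveola corresponds to the supernatant, and an adjoining clathrin coat to the unnoticed vesicles. Such coats are common, and protein on their rims inflates caveolar occupancy. As with the pigment, the excess may differ between samples, so departure from clathrin could be timed as departure from caveolae. Here, though, the remedy is to make the extra material identifiable, since no further spin can remove it.

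The schedule must therefore wait. A starting value of 20% suits either a true subset partner or a clathrin-associated protein, and neither randomized coordinates nor a uniform membrane control distinguishes them. Spend the first coverslips on adaptor, caveolin1 and clathrin labelled together, with cavin1 and dynamin2 in parallel as caveolar and clathrin references. Score individual caveolae, because averaging dilutes a subset. If signal persists away from clathrin, above chance and dynamin2, proceed with all three colours at every time point.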